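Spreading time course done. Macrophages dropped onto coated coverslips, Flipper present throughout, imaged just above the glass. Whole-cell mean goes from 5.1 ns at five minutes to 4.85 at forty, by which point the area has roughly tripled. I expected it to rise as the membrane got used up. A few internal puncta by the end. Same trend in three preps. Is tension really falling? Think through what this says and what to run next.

Possibly, but these data don't show it yet. The trend is reproducible, but a whole-cell mean mixes several things.

1. Adhesion is my first suspect. Membrane stuck to glass reads roughly 0.25 ns shorter than free membrane, possibly through altered lipid packing. Early on, your slice contains a small contact and curved, unattached sides. Later it is mostly adhered membrane, which could explain much of your drop.
2. Macrophages endocytose rapidly, and endosomal Flipper usually reads shorter. As cells flatten, more of it enters your optical section, including vesicles too small to see. Reanalyse with puncta excluded, and check a cell-free area for background.
3. Continued staining raises brightness, which can shorten lifetimes through pile-up. Repeat a late image at lower laser power.
4. Tension may really change. Unfolding and exocytosis supply area during spreading, so it need not rise. Trafficking can also alter lipid packing independently.

First, reanalyse the contact without its outer 2 µm, where unattached membrane contributes. The adhesion offset may differ in macrophages, so measure it by imaging the bottom and the plasma membrane about 3 µm higher, early and late. If each stays steady and the bottom reads shorter, the changing mix explains the fall.

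If either falls, separate spreading time from dye time. Let cells spread unstained for 5, 20 or 40 minutes, giving each the same five-minute stain at about 1 µM just before imaging. Alongside, stain already spread cells continuously for 40 minutes.

If only continuous staining produces the drop, it is a labelling effect. If freshly stained upper membrane still drops, packing changes beyond the contact, and I would confirm with tether pulling before calling it tension.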